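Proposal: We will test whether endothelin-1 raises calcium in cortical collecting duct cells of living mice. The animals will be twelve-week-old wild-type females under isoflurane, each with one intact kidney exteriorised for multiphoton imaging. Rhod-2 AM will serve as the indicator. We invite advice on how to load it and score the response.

Review: Your indicator must travel through intact tissue to one particular cell type. When entry is restricted, even an abundant reagent leaves its target looking unresponsive. Biochemists meet this when a supposedly permeant chemical barely modifies the inner face of a membrane protein until detergent lets it in. Here, dye that misses the ducts would make endothelin seem inactive.

The tempting route, injection under the capsule, loads proximal tubules but leaves collecting ducts almost unlabelled. Blocking export with sulfinpyrazone does not help, so poor access is the probable reason.

Please specify micropuncture. Start with about 10 µM dye, infused slowly into a distal tubule or adjacent interstitium at several sites. After 30 minutes, confirm that duct cytoplasm is brighter than in uninjected regions and that flow persists. Some loaded cells spontaneously peak at roughly threefold, so a spike after dosing proves little. Record equally long baseline and response windows, and compare changes in mean signal and peak frequency with those in vehicle-treated mice.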